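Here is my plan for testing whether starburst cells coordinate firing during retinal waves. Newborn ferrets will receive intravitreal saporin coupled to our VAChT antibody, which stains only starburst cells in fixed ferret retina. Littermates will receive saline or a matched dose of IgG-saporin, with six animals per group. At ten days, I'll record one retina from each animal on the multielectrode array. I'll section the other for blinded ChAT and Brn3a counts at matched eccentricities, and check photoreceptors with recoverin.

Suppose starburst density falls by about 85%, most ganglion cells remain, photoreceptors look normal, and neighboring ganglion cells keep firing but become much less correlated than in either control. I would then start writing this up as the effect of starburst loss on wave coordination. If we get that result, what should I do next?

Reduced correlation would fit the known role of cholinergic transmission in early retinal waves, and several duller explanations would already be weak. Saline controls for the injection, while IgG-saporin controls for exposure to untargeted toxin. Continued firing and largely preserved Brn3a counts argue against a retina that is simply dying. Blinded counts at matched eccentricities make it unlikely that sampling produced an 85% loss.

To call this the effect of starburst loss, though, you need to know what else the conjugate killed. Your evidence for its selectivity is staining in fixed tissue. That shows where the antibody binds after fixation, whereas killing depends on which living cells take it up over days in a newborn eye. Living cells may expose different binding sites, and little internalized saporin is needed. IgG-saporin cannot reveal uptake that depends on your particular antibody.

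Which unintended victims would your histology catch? Working outward from the vitreous, you would see ganglion cells and starbursts, then very little until the photoreceptors. Other amacrine cells, most bipolar cells and all horizontal cells would go uncounted, although a diffusing toxin could reach any of them. Horizontal cells are sparse enough to vanish without leaving an obvious gap. They also deserve first attention for a reason that anatomy would not tell you. With this kind of conjugate in neonatal ferrets, it has been found experimentally that most of them can be lost along with the starbursts, though the evidence is limited and the effect on waves is unsettled.

I would postpone the claim and survey the full depth of the retina in vertical sections from the eyes you already have. Use calretinin, which labels both horizontal cell types in ferret, and calbindin, which gives a second view of the A type and labels some amacrine cells. Add DAPI for layer thickness. Count each class separately per millimeter against both controls, with animals as replicates.

Should horizontal cells or another class be badly depleted, you have a mixed lesion, and assigning the lost coordination to starbursts would take an independent, more selective manipulation.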